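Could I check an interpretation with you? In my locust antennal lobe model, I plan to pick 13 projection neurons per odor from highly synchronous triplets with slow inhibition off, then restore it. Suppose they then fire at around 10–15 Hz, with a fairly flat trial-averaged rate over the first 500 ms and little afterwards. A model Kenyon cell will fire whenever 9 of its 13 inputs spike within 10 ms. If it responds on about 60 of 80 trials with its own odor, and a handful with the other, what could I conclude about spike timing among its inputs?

Your Kenyon cell is a coincidence counter, and any such counter will occasionally be tripped by independent inputs that happen to line up. How often depends very steeply on their rates, so I would first work out what rates alone could deliver.

At 10–15 Hz, each input has about a 0.10–0.15 chance of spiking in a given 10 ms. That puts only one or two of the 13 in a typical window, and you require nine. Taking the upper rate, the binomial probability of nine or more is roughly 1.5 in 100,000. There are 50 separate windows in 500 ms, and letting the window slide gives perhaps ten times as many opportunities. That still comes to a little under 1% per trial, or less than one response in 80 trials. You would have about 60.

Could the average be hiding a period of much faster firing? A strong onset burst would make chance coincidences far likelier, but your trial-averaged rate is fairly flat, and the sparse firing after 500 ms adds almost nothing. Brief population volleys that fall at different times on different trials could hide under that flat average, but those are exactly the correlated timing you are asking about.

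So yes, you could conclude that, with their own odor, these neurons fire together within 10 ms far more often than independent cells at those rates would. Because you chose them with slow inhibition off and tested them with it restored, it also shows that the grouping survives slow inhibition well enough to drive a coincidence detector on about three quarters of trials. The handful of responses to the other odor shows that this readout is odor selective.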